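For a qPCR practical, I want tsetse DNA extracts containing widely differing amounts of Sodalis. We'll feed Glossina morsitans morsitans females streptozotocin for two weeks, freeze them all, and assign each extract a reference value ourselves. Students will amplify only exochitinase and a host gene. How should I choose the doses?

Most people would ask about harming Wigglesworthia, but neither of your targets comes from it.

Choosing a dose purely for its antibacterial effect can overlook injury to the animal. At 2.5–20 µg/ml, this drug atrophies tsetse ovaries, probably directly, and prevents deposition beyond the first cycle even with Wigglesworthia intact. That matters when you need descendants or normal physiology. Your females may well suffer the damage, but they only supply DNA, and each reference value is measured from whatever ends up in the tube.

So choose by Sodalis depletion, as usual. Since high doses can eliminate it altogether, feed groups a wide series such as 0, 0.1, 0.5, 2.5 and 20 µg/ml in every meal, extract the flies individually, measure exochitinase copies per host genome, and give the class extracts that span the range.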